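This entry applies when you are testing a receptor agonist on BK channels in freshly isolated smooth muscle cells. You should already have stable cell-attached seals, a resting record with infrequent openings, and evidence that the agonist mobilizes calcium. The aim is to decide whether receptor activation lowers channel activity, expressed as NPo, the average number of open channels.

1. Keep 1.8 mM calcium in the bath and avoid chelators, because removing calcium may disable the inhibitory signaling.
2. Apply 1 µM ionomycin first and record a stable plateau. This provides activity to inhibit and preempts the agonist's calcium rise, which otherwise masks inhibition.
3. Introduce agonist without withdrawing ionomycin, so that calcium stays high.
4. Report inhibition as 1 − NPo(both drugs)/NPo(ionomycin), since the plateau is your reference.
5. Image calcium to exclude a further rise and run vehicle controls for rundown, because validation across preparations is limited.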